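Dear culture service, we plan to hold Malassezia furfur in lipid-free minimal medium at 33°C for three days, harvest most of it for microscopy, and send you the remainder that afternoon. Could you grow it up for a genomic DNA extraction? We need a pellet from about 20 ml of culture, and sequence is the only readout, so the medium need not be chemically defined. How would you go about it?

You might fear that the cells will arrive dead, but after only three days roughly three quarters should be alive. The real choice is how to get lipid back into them. When a water-insoluble nutrient must be given alone, it needs a non-nutritive carrier, and one borrowed from another species may yield no growth. Thus single fatty acids in Brij-58 feed Saccharomyces mutants, whereas starved M. furfur, for unexplained reasons, needs a different carrier, such as Tergitol NP-40.

That difficulty arises from having to build a defined lipid supplement. You accept an undefined medium, so there is no carrier to borrow. We will use ordinary modified Dixon broth, which already contains suitable lipids. We will shake the culture at 33°C, expect growth to resume in about a day, and pellet it once dense.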